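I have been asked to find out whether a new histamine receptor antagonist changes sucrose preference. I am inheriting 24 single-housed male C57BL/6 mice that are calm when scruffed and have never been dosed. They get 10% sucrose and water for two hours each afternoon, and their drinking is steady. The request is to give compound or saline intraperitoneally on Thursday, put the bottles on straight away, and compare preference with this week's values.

Thursday is too soon. These mice know my hands, but the needle will be new, and even saline can send them to the water bottle while sucrose drinking hardly moves. Preference is 100 × sucrose / (sucrose + water), so beside 2 mL of sucrose, an extra half milliliter of water costs nearly twenty points. I could easily blame that on the antagonist.

I will ask for two weeks. First I need four uninjected sessions, logging each bottle separately and subtracting empty-cage drip. Then I will inject saline just before the session every day until dosing, weekends included, because the response can persist on an alternate-day schedule.

Water on injected days will tell me when to proceed. Steady sucrose would prove nothing. I will wait for three sessions running with water and preference inside their uninjected ranges. That cutoff is unvalidated and the evidence for daily spacing is limited, so I will plot the water and extend if needed.

Those last saline sessions become my baseline. On drug day I will keep a saline group and read both volumes before the ratio.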